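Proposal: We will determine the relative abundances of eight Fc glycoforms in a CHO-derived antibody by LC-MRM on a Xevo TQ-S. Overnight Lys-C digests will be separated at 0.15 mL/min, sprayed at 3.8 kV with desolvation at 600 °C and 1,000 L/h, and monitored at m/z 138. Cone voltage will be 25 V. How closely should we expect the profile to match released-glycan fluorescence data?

Review: The proposal assumes that an energetic detection step leaves weak bonds alone. Where that assumption fails, the original species is undercounted and its remnants are recorded as real constituents. For example, protein pairs joined by sulfur bridges can appear on gels as single subunits, probably because the labelling meant to reveal their state breaks the bridge.

The weak bond here holds sialic acid, and the remnant has the mass of a natural glycoform. I would expect any source damage to lower the sialylated fractions and raise the smaller forms relative to fluorescence, although its size cannot be predicted.

The modest cone voltage is no safeguard, and a flat cone ramp would not demonstrate one. On this model, the influential settings can be desolvation temperature, gas flow and, less so, capillary voltage, probably because bonds break during spraying and drying. Please add a factorial optimization of these three, with replicated center points, beginning around 400 °C, 400 L/h and 3 kV. With the native smaller form resolved, measure the sialylated parent's area P and the coeluting area D for loss of one sialic acid. Adopt settings that minimize D/(D + P) while keeping the rarest glycoform measurable.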